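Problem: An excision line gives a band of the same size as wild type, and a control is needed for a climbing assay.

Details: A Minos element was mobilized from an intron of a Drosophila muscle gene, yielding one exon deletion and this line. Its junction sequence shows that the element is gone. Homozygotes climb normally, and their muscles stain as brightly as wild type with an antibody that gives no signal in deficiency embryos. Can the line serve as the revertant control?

Solution: Yes, use it. A normal-sized band can mislead when it is the only evidence, because a line with complete excision and intact exons may still lack protein through a lesion that PCR sizing misses. Here the protein has already been measured with a validated antibody and is at wild-type levels, and the flies behave normally. The line therefore meets the requirements for a precise excision control. Rear it alongside the deletion line, match the animals for age and sex, and run the climbing comparison as planned.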